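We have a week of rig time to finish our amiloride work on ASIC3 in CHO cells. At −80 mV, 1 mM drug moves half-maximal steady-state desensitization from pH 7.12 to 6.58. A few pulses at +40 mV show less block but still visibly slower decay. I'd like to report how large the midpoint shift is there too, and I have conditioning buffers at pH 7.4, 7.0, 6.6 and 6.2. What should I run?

Traces like yours can arise when one drug acts in more than one place. Depolarization drives cationic amiloride from the pore, while the slowing of decay persists, suggesting an action outside the membrane field. The steady-state shift tends to follow block. Expect only around 0.1 units at +40 mV, which your buffers are too widely spaced to resolve.

Add solutions every 0.05 units from pH 6.85 to 7.25, keeping the acidic ones in case the shift stays large. Step from pH 8 into each for 20 seconds, with or without amiloride, then test in drug-free pH 6. Verify that longer exposure gives the same answer.

Repeat −80 mV alongside +40 mV with identical calcium and internal solution. Fit each normalized curve with 1/[1 + 10^(n(pH50 − pH))], with n unconstrained, and subtract drug from control midpoints.

Report that difference separately from block, decay and the pH 7/pH 6 ratio at each potential. A collapsing shift implicates the pore without proving it, even though extracellular mutations can also remove the shift, possibly by disturbing gating.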